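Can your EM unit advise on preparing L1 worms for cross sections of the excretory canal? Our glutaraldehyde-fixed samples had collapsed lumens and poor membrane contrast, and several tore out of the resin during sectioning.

Yes, we would switch to high-pressure freezing and freeze substitution. The cuticle slows fixative and resin entry, so your lumens probably collapsed during fixation and dehydration, while the tearing suggests incomplete infiltration.

1. Pack live L1s in thick E. coli paste or 20% BSA in carriers 50 to 100 µm deep. Avoid air pockets and drying, and freeze immediately.
2. Substitute in acetone with 1 to 2% osmium tetroxide and 0.1% uranyl acetate, adding 2 to 5% water for membrane contrast. Hold at −90°C for 48 to 72 hours, then warm at 5°C per hour, pausing overnight at −20°C.
3. Rinse in acetone and infiltrate with 10, 25, 50 and 75% Epon over two days, then three changes of pure resin over another two.
4. Flat embed, cure at 60°C for 48 hours, and remount individual worms for cross sections.
5. Collect 70 nm sections on Formvar slot grids and stain with uranyl acetate and lead citrate. Start just behind the pharynx, since the canals are still extending in L1s.

If freezing is unavailable, nick the worms in buffered 2.5% glutaraldehyde with 1% paraformaldehyde, postfix in ferrocyanide-reduced osmium, and infiltrate just as slowly. Lumen shape will be less reliable. Either way, section a wild-type block first to check preservation.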